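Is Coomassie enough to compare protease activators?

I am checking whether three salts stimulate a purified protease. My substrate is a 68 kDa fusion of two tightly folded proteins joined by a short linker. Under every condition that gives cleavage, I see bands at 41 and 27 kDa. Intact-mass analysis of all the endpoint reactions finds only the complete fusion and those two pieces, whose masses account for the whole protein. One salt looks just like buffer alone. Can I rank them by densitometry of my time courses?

Yes, densitometry will do the job.

A stained gel can mislead when a protease shaves a short peptide from a disordered tail. The shortened protein then runs with the intact one, and you need a dye at the tail's tip to reveal the cut. Your cleavage gives two large, well-separated pieces, and the mass analysis covers every condition and shows that the surviving fusion really is complete. Relabeling would gain you little.

Load within the stain's linear range, subtract background, and divide each 68 kDa band by its time-zero intensity. Fit F(t) = P + (1 − P)exp(−kt), where P is the fraction left at the plateau, and order the salts by initial rate, k(1 − P). If a reaction is too slow to define a plateau, use its early slope. Confirm that the 41 and 27 kDa bands grow as the fusion disappears, and compare replicates with your buffer-only reaction and a no-enzyme control.

The salt that matches buffer alone can be reported as giving no detectable stimulation at the concentration you used.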